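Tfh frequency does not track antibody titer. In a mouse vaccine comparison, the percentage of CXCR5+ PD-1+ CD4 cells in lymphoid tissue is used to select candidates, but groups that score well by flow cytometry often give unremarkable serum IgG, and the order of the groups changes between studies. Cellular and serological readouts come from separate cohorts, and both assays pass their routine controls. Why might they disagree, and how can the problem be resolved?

Most likely, the percentage of CXCR5+ PD-1+ cells is a poor measure of vaccine-specific help. It includes bystanders, Foxp3+ regulatory cells and Tfh outside germinal centers, and ignores node size. Timing also matters, since formulations peak differently and early IgG can be extrafollicular. Separate, small cohorts then add enough variation to reshuffle rankings.

Measure both in the same mice. Take draining nodes and serum around days 10 to 14, counting Foxp3-negative CXCR5hi PD-1hi Bcl6hi cells and antigen-binding germinal center B cells per node. Even CXCR5hi PD-1hi cells can precede germinal centers and carry only intermediate Bcl6. This varies by model, so check for each formulation that their Bcl6 intensity clearly exceeds that of CXCR5-intermediate cells. Add tetramers or peptide restimulation for specificity. Bleed parallel animals through day 42, since titers lag.

Start with eight to ten randomized mice per group and a reference vaccine in every study. If disagreement persists, select on antibody titer, function and durability, keeping Tfh data for mechanism.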